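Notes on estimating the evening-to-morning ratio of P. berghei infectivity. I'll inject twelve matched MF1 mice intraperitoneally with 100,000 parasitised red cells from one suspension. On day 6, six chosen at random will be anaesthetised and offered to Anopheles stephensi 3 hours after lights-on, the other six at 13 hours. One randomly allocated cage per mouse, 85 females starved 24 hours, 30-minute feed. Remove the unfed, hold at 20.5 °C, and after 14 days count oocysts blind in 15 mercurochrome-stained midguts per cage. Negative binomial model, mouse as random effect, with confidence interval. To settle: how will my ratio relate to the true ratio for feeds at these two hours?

Each oocyst comes from a parasite that was fertilised in the blood meal and crossed the midgut wall, so the counts measure transmission at the time of feeding. Mosquitoes in a cage share a donor, which makes my real sample six mice per hour. The random effect accounts for that.

The evening infections will be ten hours older, and P. berghei infectivity can be falling by day 6. Does that bias the ratio? It would if I were trying to isolate a circadian effect, but infection age, like the mosquitoes' own time of day, is part of the real difference between these two feeds. Allocation is random, both groups have the same starvation, temperature and development time, and counting is blind.

My ratio should therefore estimate the true evening-to-morning ratio of mean oocysts per fed mosquito on day 6, with no appreciable systematic error. It may land on either side by chance, and the interval will probably be fairly wide. I will keep the zero counts in and report the exponentiated time coefficient with its confidence interval.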